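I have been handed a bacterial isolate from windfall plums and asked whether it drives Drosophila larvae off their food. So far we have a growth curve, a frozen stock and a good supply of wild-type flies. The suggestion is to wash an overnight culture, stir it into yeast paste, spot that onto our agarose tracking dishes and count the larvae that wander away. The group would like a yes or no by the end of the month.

I need to change the dishes first. Even Erwinia carotovora Ecc15, a known repellent, leaves larvae feeding on agarose, although it drives most away on LB agar. Overnight cells apparently must restart their metabolism to become aversive, and yeast paste is not enough. My isolate could be missed for the same reason.

I'll resuspend it in PBS at OD600 200, mix 100 µL into 0.5 g of baker's yeast, and rest 100 µL patches on LB agar for 30 minutes at room temperature, with matching patches on agarose. Each dish gets at least 40 rinsed second instars, kept dark. I'll count the fraction off the food repeatedly for at least 2.5 hours, using triplicates in three independent runs.

On LB, I also need live Ecc15, which they should abandon, and clean yeast, heat-killed isolate and harmless E. coli, which should hold them. Bacterial densities must match.

Some species cause no rapid escape even on LB, so I'll try longer observations too. Any "no" will cover only the substrates, doses and times I tested.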